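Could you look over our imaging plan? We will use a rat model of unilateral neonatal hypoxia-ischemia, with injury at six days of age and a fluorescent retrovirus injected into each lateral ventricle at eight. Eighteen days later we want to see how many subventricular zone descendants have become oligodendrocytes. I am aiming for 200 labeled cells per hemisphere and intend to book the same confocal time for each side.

Expect to need more time for the injured side, which holds fewer labeled cells after this procedure. The leading explanation is a loss of dividing progenitors, since a conventional retrovirus can mark only cells that divide. Death after infection and poorer viral access are lesser candidates.

Begin with a handful of pups, including some given hypoxia alone to test the opposite hemisphere as a baseline. Count matched sections two days and eighteen days after injection, and divide injured by contralateral totals to obtain R. The first value shows how much of the gap opens early, and the second sets your workload.

The remedy to try first is imaging about 1/R times as much injured tissue. An R of one third, for instance, would call for triple the area, after which you should see whether you actually reach 200 cells.

Give oligodendrocytes per matched section as well as their percentage, because an unchanged percentage of a smaller population still means fewer cells. Hold off on the main confocal booking until you have the day-eighteen ratio.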